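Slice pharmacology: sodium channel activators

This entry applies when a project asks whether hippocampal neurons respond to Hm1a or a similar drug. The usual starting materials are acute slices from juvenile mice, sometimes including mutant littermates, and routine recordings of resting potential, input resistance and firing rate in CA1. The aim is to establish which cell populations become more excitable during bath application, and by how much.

Near threshold, a few millivolts separate a failed synaptic response from a spike. Spike probability can therefore reveal drug effects that firing rates during long somatic steps miss, probably because those steps bypass dendritic amplification.

1. Prepare angled parasagittal slices, which help retain interneuron connections. Use whole-cell current clamp near −60 mV, at most 50 pA of holding current, and no synaptic blockers.
2. Place the stimulator on the Schaffer collaterals. This recruits pyramidal cells, which then recruit oriens interneurons. Use the alveus to drive interneurons without that relay.
3. Calibrate every cell to four to six spikes per ten stimuli at 1 Hz, leaving room for change in either direction.
4. **Add the drug (50 nM for Hm1a) and retest at the same intensity.** The probability change is the primary outcome, and retuning now would erase it. Expect increases in oriens interneurons and in wild-type pyramidal cells despite intact inhibition. Pyramidal cells are not a negative control.
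5. Restore 50% firing and calculate final intensity divided by initial intensity. Values below one show that less input is needed. Pyramidal cells may need only about half.
6. Read threshold where dV/dt reaches 10 mV/ms, at matched probability so that conditions are comparable. Expect it to fall by a few millivolts in alveus-driven interneurons.
7. Confirm with 10 ms somatic pulses at rheobase. These detect the drug but may overlook genotype differences.
8. Include time-matched vehicle, because probability drifts. Follow the fiber volley and field EPSP slope, because the drug may act upstream.
9. Analyze groups, because ten trials leave a standard error of roughly 0.2 on a single cell's change.

Responses do not measure NaV1.1 abundance, and mutant pyramidal cells may show no increase. These expectations come from juvenile mouse CA1 and are untested at high stimulation frequencies, so pilot other conditions against vehicle. Retain long steps for fast-spiking cells whose sustained firing collapses.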